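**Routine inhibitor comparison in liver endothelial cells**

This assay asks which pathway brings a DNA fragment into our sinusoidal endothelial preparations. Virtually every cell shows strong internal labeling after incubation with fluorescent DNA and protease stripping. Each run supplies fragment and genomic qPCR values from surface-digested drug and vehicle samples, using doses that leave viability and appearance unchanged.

The standard approach compares bulk signals, which can mislead when uptake is rare and DNA leaking into damaged cells outweighs it. Here virtually every cell takes up DNA, so slight leakage contributes little and the standard comparison holds.

1. Normalize the fragment to the genomic reference, because cell recovery varies.
2. Divide by the matched vehicle value, which accounts for solvent effects, and read decreases as reduced uptake.
3. Repeat across preparations and require agreement between independent inhibitors before assigning a pathway, because each drug can have other targets.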